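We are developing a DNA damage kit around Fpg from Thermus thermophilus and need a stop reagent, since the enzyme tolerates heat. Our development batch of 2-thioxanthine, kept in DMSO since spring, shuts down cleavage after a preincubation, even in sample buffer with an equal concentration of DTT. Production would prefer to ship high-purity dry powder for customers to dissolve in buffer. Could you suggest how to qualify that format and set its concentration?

Test the powder first, because it may not stop anything. Inhibition of Fpg by these preparations comes from a disulfide that develops in DMSO and can oxidise the zinc finger. Expect no effect from pure thione at 400 µM. The evidence covers only a few related enzymes, so verify this with yours.

Profile the spring batch and freshly dissolved, DMSO-free powder by LC-MS, then compare their ability to stop cleavage.

Challenge each with equimolar DTT and, separately, a fivefold molar excess of TCEP. Working in DTT is compatible with oxidation, since zinc loss can continue at half speed or more. Excess TCEP may abolish inhibition, which matters if customers use it.

For each condition, combine 5 µM enzyme with 100 µM PAR zinc indicator in EDTA-free HEPES at pH 7.5. Collect an hour of absorbance at 500 nm, with solvent and enzyme-free blanks and zinc standards containing compound. Extract k from A(1 − exp(−kt)), and see whether cleavage declines equally fast.

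If non-reducing mass spectrometry confirms oxidation, base your specification on disulfide content and stopping time.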